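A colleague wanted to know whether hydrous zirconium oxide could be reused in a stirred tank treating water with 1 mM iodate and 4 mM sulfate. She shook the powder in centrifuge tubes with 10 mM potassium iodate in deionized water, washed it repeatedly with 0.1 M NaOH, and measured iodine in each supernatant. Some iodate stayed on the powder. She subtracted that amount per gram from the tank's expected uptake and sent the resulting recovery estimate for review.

The estimate is probably far too low, because the residue depends on loading conditions. Concentrated pure iodate leaves one, whereas more dilute, sulfate-bearing feed usually leaves almost none, possibly because sulfate blocks the irreversible sites. Neither the amount per gram nor the percentage carries over. She should load fresh powder from the tank water at its own pH and contact time, rinse briefly, strip until release is negligible, and divide iodate released by iodate bound. Lower uptake with nearly complete recovery is likely, but that expectation comes from small columns and needs checking over several batch cycles.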